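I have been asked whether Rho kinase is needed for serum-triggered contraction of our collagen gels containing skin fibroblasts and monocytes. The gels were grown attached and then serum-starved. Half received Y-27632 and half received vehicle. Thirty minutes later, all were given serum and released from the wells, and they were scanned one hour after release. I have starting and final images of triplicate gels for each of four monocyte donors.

The drug went in only once, so I should consider whether that dose covered the step being tested. A single early addition can mislead when attached fibroblast–monocyte gels sit for about two days before contracting. Over such a lag, different signals may take over, and the drug may fade or the cells adapt. Tofacitinib can look inactive when given at casting yet largely block contraction when given a day later. For that kind of culture I would want separate gels with a delayed first dose.

Here, only ninety minutes separate dosing from the last scan. The inhibitor went in just before the trigger, and the response followed directly. There is no long lag across which to stagger additions, so the ordinary comparison is right.

I will outline each gel and calculate percent contraction as 100 × (starting area − final area) / starting area. After confirming that the vehicle gels contracted, I will average the triplicates and compare drug with vehicle, paired by donor. I will report the mean difference and its confidence interval.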